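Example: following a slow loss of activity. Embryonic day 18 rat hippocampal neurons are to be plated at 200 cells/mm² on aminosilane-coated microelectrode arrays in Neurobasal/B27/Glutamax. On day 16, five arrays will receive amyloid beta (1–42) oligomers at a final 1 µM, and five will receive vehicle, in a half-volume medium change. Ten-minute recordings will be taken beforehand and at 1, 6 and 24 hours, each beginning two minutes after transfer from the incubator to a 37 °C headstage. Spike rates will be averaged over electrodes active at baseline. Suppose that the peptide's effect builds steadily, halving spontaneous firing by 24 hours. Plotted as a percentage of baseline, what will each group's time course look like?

I'll begin with the peptide alone. A linear fall to half over 24 hours removes about two percentage points an hour, leaving 98% at one hour and 88% at six. An exponential fall gives 97% and 84%, so the exact shape hardly matters.

Next I wonder about recording only two minutes after transfer. Moving an array can disturb firing for several minutes, and bicarbonate-buffered Neurobasal drifts alkaline without carbon dioxide. However, every recording, including baseline, has the same delay, duration and temperature, so a reproducible disturbance largely divides out. To distort the curves, it would have to change substantially between sessions or groups, and I see little reason for that with such short, warmed recordings.

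The medium change deserves separate thought, because it comes after baseline. Fresh medium can shift firing, perhaps by ten or twenty percent at one hour as a rough estimate, which would hide a peptide effect of two percent. But half the conditioned medium remains, the disturbance should fade over hours, and the vehicle arrays get it too. It is unlikely to mimic or conceal a halving the next day.

I also consider drift, since day 16 cultures are still maturing, and electrodes selected for activity can read slightly lower next time. Over a single day, with ten minutes of spikes averaged across electrodes, I expect this to be modest and shared by both groups. Keeping the baseline electrode set also ensures that electrodes which fall silent still count.

I therefore expect the vehicle group to stay near 100%, possibly with a brief wobble at one hour. The amyloid group should fall from 100% to roughly 98% at one hour, 85–88% at six and 50% at 24. The curves will overlap at first, begin to part at six hours, perhaps still within the scatter, and be well separated by 24.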